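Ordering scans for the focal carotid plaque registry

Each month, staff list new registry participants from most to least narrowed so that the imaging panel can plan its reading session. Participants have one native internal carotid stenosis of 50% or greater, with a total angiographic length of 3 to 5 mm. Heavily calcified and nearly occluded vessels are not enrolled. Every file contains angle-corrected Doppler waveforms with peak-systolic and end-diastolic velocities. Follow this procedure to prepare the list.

Velocity can overstate tightness when a series includes lesions of about 7 mm or longer, because added length then goes with faster flow through the same area. Such series call for modelling velocity against length divided by area. Registry lesions span only 3 to 5 mm, where no such effect has been detected, so use conventional velocity ranking.

1. Confirm that the Doppler angle was 60 degrees or less, because steeper angles magnify velocity errors.

2. Take the highest peak-systolic velocity recorded through the stenosis, since sampling away from the jet understates severity.

3. List participants from fastest to slowest, with no length adjustment. Among these short lesions, a faster jet generally indicates a smaller opening.

4. Compare the end-diastolic values and reread any sharply conflicting waveforms, which may reveal a measurement error.

5. Treat close values as ties, because velocity gives only an approximate order and cannot decide care alone.

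6. When reference areas become available, check that ranking errors are unrelated to length. Laboratories disagree about the length effect, and the 7 mm boundary is inexact.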